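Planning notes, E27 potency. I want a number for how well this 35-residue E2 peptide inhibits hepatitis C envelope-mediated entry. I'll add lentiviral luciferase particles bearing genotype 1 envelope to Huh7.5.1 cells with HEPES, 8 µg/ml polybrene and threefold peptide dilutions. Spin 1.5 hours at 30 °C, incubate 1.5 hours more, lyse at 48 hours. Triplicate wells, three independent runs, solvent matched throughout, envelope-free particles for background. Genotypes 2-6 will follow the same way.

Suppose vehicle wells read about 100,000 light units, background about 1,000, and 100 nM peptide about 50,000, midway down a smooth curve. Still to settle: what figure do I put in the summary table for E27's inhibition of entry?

If the tabulated potency later proved wrong despite clean controls, the likeliest blind spot would lie between envelope function and light output. Envelope-free particles establish background, and matched solvent accounts for the vehicle, but neither reveals whether the peptide damages particles, harms cells, or inhibits reverse transcription, integration or luciferase. Any of these could give a smooth curve.

To change the answer, such an effect would have to account for a substantial part of the twofold drop at 100 nM. A 35-residue peptide with no designed delivery sequence is unlikely to reach the cytosol in amounts that inhibit lentiviral enzymes, and little should carry through medium removal into the luciferase reaction. Membrane disruption is more credible, since envelope-derived peptides can be amphipathic, but nonspecific lysis and toxicity usually require micromolar concentrations. An E2-derived peptide acting at 100 nM is more plausibly interfering with envelope-mediated entry. A parallel titration against VSV-G particles, with a viability reading, would confirm this cheaply, and is expected to be flat around that concentration.

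Spinning and polybrene also assist attachment, so potency could shift under other infection conditions. They do not remove the need for the envelope, however, as the hundredfold window over background shows. They are conditions to report alongside the figure.

After background subtraction, the remaining signal is (50,000 − 1,000)/(100,000 − 1,000), or 49.5%, which is about 50% inhibition. The table should therefore read IC50 ≈ 100 nM for genotype 1 HCV pseudoparticle entry in Huh7.5.1 cells. The final value should be the geometric mean of the three independently fitted IC50s, with its confidence interval and a footnote giving the isolate, spinoculation and polybrene conditions. Genotypes 2 to 6 each need their own fitted value.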